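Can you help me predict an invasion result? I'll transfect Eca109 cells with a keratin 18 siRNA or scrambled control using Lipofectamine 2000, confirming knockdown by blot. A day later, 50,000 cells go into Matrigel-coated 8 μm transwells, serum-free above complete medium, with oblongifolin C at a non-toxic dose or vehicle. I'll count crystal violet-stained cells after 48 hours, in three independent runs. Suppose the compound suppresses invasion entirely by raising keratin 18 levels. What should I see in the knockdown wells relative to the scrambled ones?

If the compound acts entirely by raising keratin 18, preventing that rise removes its effect. A single siRNA could also silence other genes and shift baseline invasion, but comparing drug with vehicle within each transfection largely accounts for that. An off-target effect would have to be unusually strong or specific to overturn the pattern, and the roughly 72-hour schedule fits within typical knockdown duration.

Expect oblongifolin C to reduce counts clearly in scrambled wells, but little or not at all in knockdown wells, with any residual suppression reflecting incomplete silencing. With vehicle, knockdown cells may invade somewhat more than scrambled cells. With the compound, they should invade clearly more, approaching their own vehicle level.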